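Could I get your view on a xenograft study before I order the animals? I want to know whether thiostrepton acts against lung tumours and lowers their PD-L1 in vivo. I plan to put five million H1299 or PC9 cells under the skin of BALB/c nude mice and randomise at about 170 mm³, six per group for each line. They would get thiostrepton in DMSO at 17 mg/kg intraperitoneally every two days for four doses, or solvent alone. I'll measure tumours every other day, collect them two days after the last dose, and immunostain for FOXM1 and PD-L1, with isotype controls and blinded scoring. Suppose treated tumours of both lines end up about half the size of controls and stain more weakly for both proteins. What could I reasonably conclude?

You could reasonably conclude that thiostrepton slows the growth of both lung cancer xenografts and lowers their FOXM1 and PD-L1 staining in vivo. Randomisation, solvent controls and blinded scoring make that a fair comparison, and a halving should be detectable with six per group if growth is reasonably consistent.

I did wonder whether the drug could just make the mice ill enough to slow their tumours. But to halve established tumours in about eight days that way, I'd expect substantial weight loss or obvious sickness, which your routine weighing and welfare checks would reveal. This is only four doses, and both groups get the DMSO. Weaker staining for FOXM1, the drug's expected target, also fits an effect on the tumour itself. So I wouldn't hold up the order over toxicity, and I'd simply report body weights beside the growth curves.

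I'd describe the PD-L1 decrease as accompanying growth inhibition. Whether FOXM1 loss causes it, or whether it improves T-cell killing, would be a separate experiment, since nude mice largely lack T cells.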